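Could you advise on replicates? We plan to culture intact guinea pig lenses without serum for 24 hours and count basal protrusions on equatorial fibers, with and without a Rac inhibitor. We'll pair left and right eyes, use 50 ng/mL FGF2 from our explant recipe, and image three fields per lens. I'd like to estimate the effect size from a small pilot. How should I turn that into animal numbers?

Your calculation will inherit whatever baseline the pilot medium creates, and that medium comes from a different kind of experiment. Doses that push cells into a new state can greatly exceed those that sustain an organ. When the excess also lowers the quantity you hope to lower with a drug, the apparent effect shrinks, and replication can't bring it back.

I suspect that could happen here, because FGF2 suppresses Rac-dependent protrusions in mouse lenses. If guinea pigs are alike, your pilot would call for too many animals, or persuade you to abandon a real effect.

For intact mouse lenses, roughly 1 ng/mL is sufficient over 24 hours. As little as 5–25 ng/mL gives fewer protrusions and tighter tips, while none at all gives excess protrusions. The right amount for your species isn't established, so spend your first lenses on 0, 0.5, 1 and 5 ng/mL, alongside freshly fixed ones. Align the images at the fulcrum and pick the dose that best preserves each zone. Next, find where the inhibitor becomes toxic in that medium, and stay below it. Then run the pilot, counting each animal as one pair, and calculate your numbers from those paired differences.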